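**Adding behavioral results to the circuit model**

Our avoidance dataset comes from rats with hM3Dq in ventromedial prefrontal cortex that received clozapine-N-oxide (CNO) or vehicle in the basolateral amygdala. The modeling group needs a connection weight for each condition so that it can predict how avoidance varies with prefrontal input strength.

1. Do not automatically raise the CNO weight. Terminal hM3Dq can cut transmission here by around a third, which would reverse the model's conclusion.
2. Measure the effect yourself, because evidence is limited and conflicts across laboratories. With channelrhodopsin co-expressed, record light-evoked currents in slices without source cell bodies, then apply 10 μM CNO.
3. Repeat without hM3Dq to exclude effects of the drug alone.
4. Multiply the vehicle weight by the CNO-to-baseline current ratio. Mark it provisional, since intact animals may respond differently from slices.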